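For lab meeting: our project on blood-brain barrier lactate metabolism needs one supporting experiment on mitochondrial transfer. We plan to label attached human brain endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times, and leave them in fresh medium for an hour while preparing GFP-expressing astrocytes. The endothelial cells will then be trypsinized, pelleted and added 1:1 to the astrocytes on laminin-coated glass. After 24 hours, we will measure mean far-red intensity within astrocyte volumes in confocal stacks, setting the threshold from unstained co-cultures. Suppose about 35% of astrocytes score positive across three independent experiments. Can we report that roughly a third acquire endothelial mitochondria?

What I would be measuring is far-red dye inside astrocytes, so I need to know whether it could get there without mitochondria. Autofluorescence and GFP bleed-through are covered by the unstained co-cultures. Endothelial cells lying against astrocytes could contaminate some volumes, though confocal sectioning and the GFP outline should limit that.

The stained cultures, however, contain a reservoir of dye that the unstained ones lack entirely. MitoTracker Deep Red is membrane permeant and accumulates according to membrane potential. Some reacts with protein thiols, but retention is incomplete. Three rinses, an hour in fresh medium and pelleting remove extracellular dye and some of the loosely held pool, yet the rest has 24 hours to leak out beside an equal number of astrocytes. Their own polarized mitochondria will concentrate it. Using only 100 nM reduces the amount available, but a threshold set at autofluorescence is very easy to cross.

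Does having only 35% positive argue against leakage? I don't think so, because uptake will vary with proximity to donors, mitochondrial mass and potential, and a threshold through that distribution could give almost any fraction. Three experiments would reproduce dye transfer just as faithfully as organelle transfer. Looking for puncta wouldn't settle it either, since leaked dye would label real mitochondria. Even a clean conditioned-medium control would leave dye passage at cell contacts untested.

I wouldn't report that a third acquire endothelial mitochondria, because dye transfer could account for much or all of that signal. I would instead label the endothelial cells with a genetically encoded, matrix-targeted red fluorescent protein and score labeled organelles fully enclosed within the GFP volume. That is the experiment from which I would take a percentage.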